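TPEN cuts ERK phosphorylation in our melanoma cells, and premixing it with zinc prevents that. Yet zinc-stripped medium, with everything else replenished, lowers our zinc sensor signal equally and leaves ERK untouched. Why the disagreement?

TPEN is probably acting through copper, which MEK needs to phosphorylate ERK efficiently. With oxygen present, TPEN can strip even tightly bound Cu(I) by trapping it as Cu(II). Premixing with zinc blocks that too, so that rescue doesn't identify the relevant metal. Your replenished medium leaves copper available.

Alongside TPEN, try the permeant Cu(I) chelator PSP-2, titrated around 10 µM. It should lower phospho-ERK unless preloaded with equimolar Cu(I). An alternative is 1 to 10 µM tetrathiomolybdate for 24 hours. Also wash out TPEN and compare recovery with 1 to 5 µM copper, zinc or neither. Blot for phospho-MEK too, since preserved phospho-MEK with reduced phospho-ERK fits copper loss. CTR1 knockdown would provide independent confirmation.

If only zinc speeds recovery, TPEN probably reaches a bound or compartmentalized pool that your sensor misses, or the sensor has bottomed out. Check by adding TPEN to the zinc-starved cells, and try longer depletion, watching for apoptosis.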